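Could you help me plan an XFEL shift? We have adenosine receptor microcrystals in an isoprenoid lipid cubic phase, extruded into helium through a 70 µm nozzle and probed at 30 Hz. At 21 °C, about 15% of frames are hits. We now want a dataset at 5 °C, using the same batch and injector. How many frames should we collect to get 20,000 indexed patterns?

You may need far fewer than your warm rate suggests. Cooling can stiffen the cubic phase, so it extrudes wider and forms lumps under the pulses instead of breaking off. The longer beam path can roughly double your hits with the same nozzle.

1. Confirm that your mixture stays cubic at 5 °C. This plan fails if the lipid crystallizes.
2. Film the interaction point at both temperatures with the beam on, because offline extrusion understates the widening. Average dozens of diameters at each, and divide cold by warm to get r.
3. Convert your hit fraction H to crystals per shot: λ = −ln(1 − H), or about 0.16.
4. Predict cold hits as 1 − exp(−rλ). If r were 2, that would be 28%.
5. Estimate single-crystal frames as rλ exp(−rλ), here about 23% against 14% warm.

Overlaps will lower the share of hits that index, but you should still gain indexed frames. The evidence is thin and the estimate rough, so run a short cold pilot and divide 20,000 by its indexed frames per collected frame.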